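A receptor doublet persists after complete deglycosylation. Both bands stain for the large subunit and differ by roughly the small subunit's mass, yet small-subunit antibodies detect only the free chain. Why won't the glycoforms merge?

They probably aren't glycoforms. The upper band is most likely uncleaved precursor, with the large and small subunits still in one polypeptide, which explains both the size difference and its survival after deglycosylation. Your small-subunit antibodies could all miss it, for example if they require a terminus created by cleavage, so seeing only the free chain doesn't establish complete processing.

If the subunits are disulfide-linked, the quickest test is to compare reduced and nonreduced samples with the large-subunit antibody. The doublet should converge near the upper position without reduction. Then probe a reducing blot with an antibody to a small-subunit epitope far from the cleavage site, which should detect both the upper band, perhaps faintly, and the free chain. A blank is informative only if that antibody detects a comparable amount of known precursor. Use the same membrane for both subunits to exclude poor transfer.

For a furin-processed receptor, 24 to 48 hours with a convertase inhibitor should also shift signal into the upper band. If you lack a suitable antibody, excise that band and look for small-subunit peptides by mass spectrometry, ideally one spanning the cleavage site.

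Incomplete reduction can mimic a precursor, so include a sample heated with fresh 100 mM DTT. If the upper band really lacks small-subunit sequence, check for a splice variant by RT-PCR.

Once the precursor is confirmed, estimate processing from the reducing large-subunit blot as the lower band divided by the sum of both.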